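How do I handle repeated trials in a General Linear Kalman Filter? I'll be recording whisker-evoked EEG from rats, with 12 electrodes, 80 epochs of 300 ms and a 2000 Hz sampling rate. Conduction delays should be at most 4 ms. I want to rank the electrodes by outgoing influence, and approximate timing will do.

Best answer: How you combine repeats affects how sharply a model with many parameters reacts to new data. When it reacts too sharply, chance gets written into the parameters, and the model can look accurate while its structure is wrong.

You need eight lags for every electrode pair, and this filter is known to become more reactive when trials share one fit. Pooling your epochs that way would risk padding the outflow of minor electrodes and scrambling the ranking.

At 2000 Hz with the customary constants of about 0.02, pooled fitting can miss the true driver unless you downsample or shrink the constants drastically. Separate fits find it, at the cost of a delay that you can tolerate. So run 80 fits at order eight, with both constants initially at 0.02–0.05. Average their squared partial directed coherence, then sum each electrode's outflow. Judge the result by whether contralateral barrel cortex leads at a plausible latency, since small residuals won't establish that the ranking is right.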